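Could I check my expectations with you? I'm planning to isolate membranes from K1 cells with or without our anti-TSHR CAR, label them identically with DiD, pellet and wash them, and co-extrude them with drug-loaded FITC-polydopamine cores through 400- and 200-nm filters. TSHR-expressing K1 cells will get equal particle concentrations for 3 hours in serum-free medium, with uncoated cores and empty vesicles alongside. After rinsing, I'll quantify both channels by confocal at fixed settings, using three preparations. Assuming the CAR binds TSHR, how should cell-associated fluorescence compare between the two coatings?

The CAR coating should give more cell-associated fluorescence in both DiD and FITC. Both coatings are K1 membrane, so I'd expect some homotypic adhesion and ordinary uptake from each, with TSHR binding adding to that for the CAR particles.

Could DiD itself create the difference? It would have to load or transfer differently between the coatings, and yours are nearly the same membranes, labelled identically and washed. Any dye transfer should add similar background to both. FITC also tracks the cores independently, and stray DiD wouldn't raise that signal. So I'd expect the two signals to rise together and largely overlap, with the CAR group brighter across your three preparations.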